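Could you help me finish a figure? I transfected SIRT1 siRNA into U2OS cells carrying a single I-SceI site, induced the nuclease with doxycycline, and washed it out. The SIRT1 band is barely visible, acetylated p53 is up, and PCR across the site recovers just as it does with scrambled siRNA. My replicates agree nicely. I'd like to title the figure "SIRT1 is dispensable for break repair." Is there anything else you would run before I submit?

Yes, find out whether SIRT1 still reaches the break. Both your blots describe the whole cell. One site may need very few molecules, so the remaining SIRT1 could get there, perhaps just later. More replicates would not reveal that.

Repeat the experiment, harvesting before doxycycline, at washout, and about 4, 16, and 24 hours afterward. Split every harvest among chromatin, western, and repair PCR. Adjust the schedule to recruitment in identically transfected scrambled controls, since transfection may shift the timing. Above all, keep the late samples, because delayed arrival looks like absence early on.

Immunoprecipitate chromatin for SIRT1, its substrate H4K16ac, total histone, and IgG, using the same antibodies in both arms. Put the amplicon beside the cut so broken molecules count, and include a distant locus. Confirm that both arms were cut comparably.

Convert signals to percent input and subtract IgG. Wherever the scrambled SIRT1 signal clearly exceeds background, divide the knockdown signal by it to get residual occupancy. Compare with uncut cells to identify recruitment, and divide H4K16ac by total histone.

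Now read the two curves together. Effective depletion should hold SIRT1 near background and keep acetylation elevated throughout repair. If SIRT1 climbs late while acetylation falls, active enzyme probably remains, although that would not prove it drove repair. The evidence for this behavior is semiquantitative and comes from one engineered locus, so there is no established cutoff to substitute for your own curves.

If SIRT1 arrives, or you submit without looking, write, "Repair was unchanged at the depletion achieved, and the requirement for SIRT1 remains unresolved." That holds even if the knockdown disrupts another event at the break, since outcomes can need different amounts of protein. Then try a knockout, degron, or catalytic inhibitor and repeat the local measurements. Use your title only if repair stays normal with local function demonstrably suppressed.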